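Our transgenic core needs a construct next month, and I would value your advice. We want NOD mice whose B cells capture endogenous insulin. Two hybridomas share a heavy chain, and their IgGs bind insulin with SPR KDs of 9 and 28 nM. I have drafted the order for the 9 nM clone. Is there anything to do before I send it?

Ordering now could discard the better receptor, since a threefold advantage in soluble IgG can reverse on B cells. Nobody knows how often, so test both as membrane IgM beside a nonbinder, gating on matched Fab-stained receptor levels. Titrate mouse insulin from 0.1 nM to saturation, wash quickly and uniformly, and express background-subtracted binding as a fraction of maximum. Also fit the loss of labeled insulin under excess unlabeled competitor to get the half-life, 0.693/koff. Order whichever clone has higher occupancy at physiological insulin levels, with half-life as supporting evidence.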